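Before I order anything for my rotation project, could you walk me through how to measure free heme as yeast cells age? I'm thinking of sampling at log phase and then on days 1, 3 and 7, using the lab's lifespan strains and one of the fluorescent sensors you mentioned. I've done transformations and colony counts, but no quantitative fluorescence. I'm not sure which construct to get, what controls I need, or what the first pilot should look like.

Get cytosolic HS1-M7A and the higher-affinity HS1, whose green/red ratios rise as free (labile) heme falls. Check your strains' HAP1 genotype. M7A suits hap1-defective strains like BY4741, but functional Hap1 (as in W303) lowers free heme, so you may need HS1 to see a decline. Also request the nonbinding HS1-M7A/H102A and empty vector, with a marker your strains can use.

Pilot one wild type at log phase and days 1 and 3:

- Grow three transformants per construct in selective SC at 30 °C, counting colonies for viability.
- Read 10,000 cells by flow cytometry (488 and 561 nm lasers, fixed settings), excluding dead cells with a compatible viability dye.
- Subtract age-matched empty-vector background before calculating ratios.
- Set the heme-depleted limit by growth in 500 µM succinylacetone, and saturation with 100 µg/mL digitonin, 50 µM hemin and 1 mM ascorbate for 30 minutes. Keep whichever sensor stays clear of both limits.

Aging cells acidify, dimming GFP, so trust only changes beyond the nonbinding control's. A plate reader works while viability stays high.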